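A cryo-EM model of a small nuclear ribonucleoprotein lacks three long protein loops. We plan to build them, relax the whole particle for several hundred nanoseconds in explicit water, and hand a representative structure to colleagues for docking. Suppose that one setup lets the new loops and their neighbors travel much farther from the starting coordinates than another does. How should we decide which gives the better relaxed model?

Displacement comes from both relaxation and structural damage, so distance alone cannot decide. Polarizable O3P with ff19SB/OL3 disorganizes some RNA-bound proteins on this timescale, starting precisely at long loops and termini. Hence use fixed-charge water. Since OPC itself disrupts some intricate RNAs and the L1 stalk interface in microsecond simulations, a second measure is needed. Damage removes native contacts, so count experimentally resolved protein, interface and RNA tertiary contacts throughout, against matched ff14SB/OL3 replicas in SPC/E. Recurring, persistent losses absent there indicate probable damage. View them, and hand over a structure without them.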